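Is all the water that you drink and don't urinate really retained? Rehydration scores assume so. However, poorly absorbed milk drinks hold water in the bowel, to be lost in stool, and stronger drinks lose more. Any total named after one ingredient flatters the samples richest in the other ingredients.

**Exercise**

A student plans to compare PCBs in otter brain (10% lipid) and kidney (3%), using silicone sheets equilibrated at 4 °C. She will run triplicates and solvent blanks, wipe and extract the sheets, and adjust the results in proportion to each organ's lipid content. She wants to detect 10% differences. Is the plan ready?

**Solution**

Her extract is a mixed total, whose unwanted part is guessed instead of measured, so the comparison inherits any error in the guess. PCB in the polymer resembles retained water, while PCB in absorbed lipid resembles stool water. Unlike the stronger drink, though, the fattier tissue need not contribute more. She may overcorrect brain and falsely find kidney more contaminated.

The plan needs changing. Uptake is tissue-specific: limited marine mammal evidence gives about 0.3% for brain and 0.6% for kidney. Otters need their own measurements. She should weigh each sheet on a microbalance before exposure and after wiping, rinsing and drying, then divide its unadjusted concentration by 1 + Kf. Here f is its own fractional gain, and K, roughly 23, is the lipid/silicone partition coefficient.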